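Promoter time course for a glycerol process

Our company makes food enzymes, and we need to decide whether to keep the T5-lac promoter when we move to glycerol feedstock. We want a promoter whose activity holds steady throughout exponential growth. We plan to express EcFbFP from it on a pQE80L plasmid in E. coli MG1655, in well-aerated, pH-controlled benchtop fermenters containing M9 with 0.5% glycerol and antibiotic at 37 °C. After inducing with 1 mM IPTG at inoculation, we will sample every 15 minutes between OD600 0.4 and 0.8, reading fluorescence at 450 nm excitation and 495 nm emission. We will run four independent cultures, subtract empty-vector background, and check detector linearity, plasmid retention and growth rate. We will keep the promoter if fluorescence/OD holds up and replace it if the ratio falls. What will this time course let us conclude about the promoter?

EcFbFP only fluoresces when it has bound FMN, which the cell must supply. Your signal therefore depends on flavin supply and protein survival as well as on transcription. Its main attraction is that it works without oxygen, which buys you little in a well-aerated fermenter. Meanwhile, you are expressing it hard from a multicopy plasmid in M9, where the cells make all their flavin from scratch. If FMN supply lags, or the protein is degraded or aggregates, fluorescence/OD could fall while the promoter stays perfectly steady.

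Your controls deal with several other explanations. Plasmid loss, detector saturation and changing growth rate are all checked, pH is held, and IPTG is not metabolised. Glycerol at 0.5% should last well beyond OD 0.8. The empty vector corrects for ordinary autofluorescence, but those cells have no extra protein drawing on their flavins, so it cannot reveal unfilled reporter. Four cultures would simply reproduce that bias. I can't say that it will occur, but your design could not distinguish it from a weakening promoter.

A flat ratio is more reassuring, though limited. OD 0.4 to 0.8 is one doubling, and the cells enter it carrying protein made since inoculation. With a stable reporter, even a complete shutdown at 0.4 would only halve the ratio by the end, and a modest late decline could disappear in the noise.

As written, then, the experiment tells you whether fluorescent protein per unit biomass holds up over that one doubling. I am confident that a fall alone would not justify replacing T5-lac.

I would run the same fermenters, but base the decision on reporter mRNA, measured by RT-qPCR against validated reference genes at several points from early to late exponential growth. The message turns over in minutes and needs no FMN, so it should follow promoter output much more closely. Keep T5-lac if the transcript holds steady, even if the fluorescence sags.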